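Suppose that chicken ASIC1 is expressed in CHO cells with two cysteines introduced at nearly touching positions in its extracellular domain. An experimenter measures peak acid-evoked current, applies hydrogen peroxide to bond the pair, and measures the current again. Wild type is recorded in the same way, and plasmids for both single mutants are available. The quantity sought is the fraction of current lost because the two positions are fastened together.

Let R be current after treatment divided by current before. Background effects leave a fraction b, so R_wildtype = b. Peroxide can also attack each unpaired cysteine, causing losses that DTT does not reverse and leaving further fractions s1 and s2. Thus R_single1 = b × s1 and R_single2 = b × s2.

If linking leaves a fraction L and the effects are independent, R_double = b × s1 × s2 × L. Dividing by wild type yields s1 × s2 × L, so damage at either cysteine masquerades as linking. Eliminating those factors gives the whole-cell inhibition:

1 − L = 1 − R_double × R_wildtype / (R_single1 × R_single2).

Independence is only approximate, because linking and damage compete for the same thiol. A large correction therefore calls for a reagent that keeps b, s1 and s2 near one.

Try 1 µM copper sulfate for about 40 seconds on fresh cells expressing each construct, wild type first. If the controls are unchanged, inhibition simplifies to 1 − R_double. Confirm that it survives washing and reverses after one minute in 10 mM DTT. These conditions derive from one ENaC pair, so the controls must establish that they suit ASIC1.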